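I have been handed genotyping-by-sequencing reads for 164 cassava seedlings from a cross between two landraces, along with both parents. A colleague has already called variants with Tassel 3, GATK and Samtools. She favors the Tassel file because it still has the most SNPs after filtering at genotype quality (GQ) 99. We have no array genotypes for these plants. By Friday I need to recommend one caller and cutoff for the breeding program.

That surplus of SNPs catches my eye. Overcalling heterozygotes turns monomorphic sites into rare-allele SNPs, even at GQ 99, and comparing shared, segregating markers would hide it. Tassel 3 can produce tens of times more spurious sites than GATK, though the evidence is thin, so I should measure it here.

I'll remove unrelated or poorly sequenced plants, repeats and fixed alternative sites. From each complete file, I'll keep sites called in at least 80% of plants after GQ filtering. With n called plants, heterozygosity is Ho = heterozygotes/n, and minor allele frequency is MAF = minor copies/(2n). These will define my classes, since parental calls can be wrong.

Below Ho 0.2, I'll assume AA×AA and count every minor-allele carrier as an error. Above 0.8, I'll count homozygous progeny and heterozygous parents. The mappable sites lie between. There I'll count minor-allele homozygotes and inconsistent parents when MAF ≤0.37, and homozygous parents otherwise.

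I'll repeat this across cutoffs and plot monomorphic and mappable errors separately against mappable calls. Friday's recommendation will rest on errors at matched yield.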